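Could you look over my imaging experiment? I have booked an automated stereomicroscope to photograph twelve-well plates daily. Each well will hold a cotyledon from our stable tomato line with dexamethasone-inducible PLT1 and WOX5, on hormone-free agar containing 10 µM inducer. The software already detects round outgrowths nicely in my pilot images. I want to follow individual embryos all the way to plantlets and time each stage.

Those outgrowths arise because the agar induces the transgenes across the explant. They form in masses and arrest while globular, so your movies would lack the later stages. Change the delivery so that only a patch is induced, giving fewer embryos that can mature.

1. Gel 10 µl drops of sterile 1.6% alginate in excess 1% calcium chloride.
2. Bathe the beads for over an hour in liquid Murashige and Skoog medium (vitamins, 20 g/l sucrose, 0.5 g/l MES, pH 5.8), then in the same medium plus 10 µM dexamethasone. Loading time is unsettled, so try two hours.
3. Fill the wells with agar lacking both dexamethasone and hormones. Start with one bead on each cotyledon's upper face, and aim the camera around it.
4. Watch for embryos near week four. Lift them off when cotyledonary and continue without inducer. Book roughly eleven weeks to capture shoots.

Score cotyledonary embryos and rooted plants per explant, because detecting round objects rewards arrest. Conversion rates are unknown, so reserve wells for solvent-only beads and your original agar.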